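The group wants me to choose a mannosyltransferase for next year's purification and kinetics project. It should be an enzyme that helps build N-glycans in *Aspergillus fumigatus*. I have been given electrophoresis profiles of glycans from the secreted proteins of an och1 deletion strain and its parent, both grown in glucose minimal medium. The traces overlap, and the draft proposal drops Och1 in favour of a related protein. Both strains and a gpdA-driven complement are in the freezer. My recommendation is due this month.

A quick recommendation would discard Och1 on evidence that never tested it. Wild-type *A. fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably because expression differs. Our mutant may simply have had nothing to lose.

Before ranking candidates, I will have all three strains grown in both media for three days at 37 °C. One batch of each medium, plus uninoculated portions processed alongside, will account for foreign glycans. I will profile total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards and read well past Man9. Och1 gets credit for peaks that the parent has, the mutant and blank lack, and the complement restores.

If only the constitutive complement gives extra peaks, the enzyme works and our parent is probably not using it, so it stays on the shortlist while I try other media. If all three match, I will check expression and consider redundant enzymes. The medium effect is established in just one background, so these cultures also check it in ours. Any outer chains cited in the proposal will need mass spectrometry and mannosidase digestion.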